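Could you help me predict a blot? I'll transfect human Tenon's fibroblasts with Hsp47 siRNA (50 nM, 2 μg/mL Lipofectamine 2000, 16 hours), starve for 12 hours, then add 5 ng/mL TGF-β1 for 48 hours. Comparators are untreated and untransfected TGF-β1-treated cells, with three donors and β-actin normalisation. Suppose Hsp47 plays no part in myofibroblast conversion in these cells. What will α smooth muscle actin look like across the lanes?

I start with what drives the band. TGF-β1 at 5 ng/mL for 48 hours should induce α smooth muscle actin strongly in starved Tenon's fibroblasts. If Hsp47 has no role in that conversion, removing it leaves the induction intact, even if collagen folding and secretion suffer.

My main hesitation is that only the knockdown cells meet lipid and RNA. Lipofectamine can stress primary cells, and siRNA can trigger interferon responses or silence unintended targets, any of which could blunt the response. To change my prediction, though, this would have to remove a substantial part of a strong induction. These doses are ordinary, the reagent is off for 12 hours before stimulation, and β-actin normalisation largely accounts for modest cell loss. A small shift is plausible, but I wouldn't expect suppression to baseline in healthy monolayers.

I also consider whether cells on stiff plastic might already be activated. That often gives a visible basal band, but serum-starved cultures usually retain plenty of room to respond.

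So I expect a faint to moderate band at about 42 kDa in untreated cells, a clearly stronger band with TGF-β1, and a similarly strong band with Hsp47 siRNA plus TGF-β1. Donors may differ in magnitude while sharing that pattern, and β-actin should be roughly even. I would confirm knockdown with an Hsp47 blot and add a non-targeting siRNA lane, since an unexpected drop could not otherwise be assigned to Hsp47.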